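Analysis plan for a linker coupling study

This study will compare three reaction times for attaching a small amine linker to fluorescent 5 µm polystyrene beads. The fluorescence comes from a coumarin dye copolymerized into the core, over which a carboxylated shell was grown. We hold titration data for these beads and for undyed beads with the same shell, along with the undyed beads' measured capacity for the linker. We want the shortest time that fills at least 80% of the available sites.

The usual approach is to express bound linker as a fraction of the matching undyed beads' capacity. Its weakness is the assumption that making beads fluorescent leaves their surface unchanged. That fails when oleate-capped quantum dots are loaded into carboxylated beads, since they collect at the surface and can reduce coupling even as titrated acid rises. Such beads need their own capacity measurement with a releasable reporter.

Our beads contain a molecular dye fixed in the core. There are no nanocrystals to cover carboxyls and no accompanying oleate to inflate the titration. We will therefore use the existing capacity and analyze the data in the ordinary way.

1. We will run three independent reactions at each time, holding bead mass, linker input, buffer and EDC/sulfo-NHS activation constant. Each time will have a matching control without EDC.
2. We will pellet and wash the beads, pool each supernatant with its washes, and quantify unreacted linker by HPLC against standards in the same buffer.
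3. We will calculate coupled linker in nmol/mg by subtracting the nanomoles recovered from each reaction from those recovered from its control, then dividing by bead mass. This allows for adsorption and handling losses.
4. We will calculate percentage occupancy as 100 times coupled linker divided by the undyed beads' capacity. Titration values will be reported separately as total acid content, since even ordinary beads have groups that an amine cannot reach.
5. We will plot every replicate against time and report means and standard deviations. Reactions will be excluded only for recorded handling failures, such as a lost pellet.
6. We will select the shortest time whose mean occupancy reaches 80%. If none does, we will report that and extend the time course or increase the linker input.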